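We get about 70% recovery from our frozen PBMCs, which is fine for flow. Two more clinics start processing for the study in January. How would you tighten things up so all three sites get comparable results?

I'd standardise the time from blood draw to freezing first, because delays are a major source of site differences. Choose a limit everyone can meet, ideally under eight hours, and log the times.

Give all sites one protocol with the same anticoagulant, separation method, counting method and freezing medium lot. Freeze 5 to 10 million cells per vial in identical controlled cooling containers, loaded the same way, and transfer to nitrogen within 72 hours. Containers sold as 1°C per minute can cool at quite different rates, so have each site check theirs with a logging probe in a dummy vial. Ship in dry shippers, then thaw and stain centrally, mixing sites in each batch alongside a reference donor vial.

Before January, train the operators together and have each site process split blood from three donors. Agree pass criteria beforehand, such as 85% viability, recovery near your current 70%, and comparable frequencies of your key subsets. Review these monthly to catch drift.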